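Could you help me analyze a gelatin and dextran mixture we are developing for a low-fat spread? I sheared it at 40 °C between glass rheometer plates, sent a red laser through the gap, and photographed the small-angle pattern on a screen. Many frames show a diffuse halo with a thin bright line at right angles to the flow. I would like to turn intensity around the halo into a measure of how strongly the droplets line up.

Glass and optics can scatter light into the same thin line that stretched droplets produce, inflating apparent alignment. First photograph the empty cell with your original beam position, polarizers, exposure, and gain. Repeat at several lower-plate rotations, because each exposes different glass and one clean image can mislead. If the line appears, clean or reposition the plate and remeasure. Exclude any remaining artifact sectors identically from every frame, treating them as missing, before plotting intensity against azimuth. Credit the droplets only if the line is absent from all blanks, survives cleaning and reloading, and follows shear reproducibly.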